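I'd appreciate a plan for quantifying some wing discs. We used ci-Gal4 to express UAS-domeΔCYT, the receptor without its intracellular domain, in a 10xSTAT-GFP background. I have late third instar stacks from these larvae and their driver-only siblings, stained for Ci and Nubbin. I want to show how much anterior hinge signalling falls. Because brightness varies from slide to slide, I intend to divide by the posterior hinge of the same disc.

Your normalization suits this experiment. The posterior becomes a poor reference when anterior cells lose Dome or Stat92E through RNAi. JAK/STAT normally curbs Unpaired expression, so those cells release surplus ligand, which can raise posterior signalling enough to produce ectopic wing tissue. Your construct keeps its ligand-binding region and traps Unpaired on the cells that express it. It blocks the pathway without that stimulation of neighbours, so you can use the ordinary analysis.

1. Select intact discs of comparable stage, and exclude stacks with saturated GFP pixels. Code the filenames so that you measure without seeing the genotype labels.

2. Mark the compartment boundary from the Ci channel. Outline the anterior and posterior hinge using tissue folds and Nubbin as landmarks. Keep GFP hidden while drawing, or you will tend to omit the dimmest cells.

3. Use the same projection method and a comparable depth throughout. Measure mean GFP in each outline and subtract background.

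4. Calculate r = anterior mean ÷ posterior mean for every disc. This cancels brightness differences that affect the whole specimen.

5. Calculate r for the siblings too, since the two sides of a normal hinge need not be equally bright. The fraction of reporter signal remaining is each experimental r divided by the mean sibling r. Subtract this from one and multiply by 100 to obtain the percentage reduction.

6. Plot one point per disc and give a confidence interval for the reduction. If both discs came from one larva, average them before doing statistics.

Some anterior GFP may remain, because the truncated receptor can give a milder block than RNAi. Describe your result as a reduction in reporter signal, and name the construct in the legend, since it is the reason the posterior is a suitable reference. The stacks you already have are enough for this analysis.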